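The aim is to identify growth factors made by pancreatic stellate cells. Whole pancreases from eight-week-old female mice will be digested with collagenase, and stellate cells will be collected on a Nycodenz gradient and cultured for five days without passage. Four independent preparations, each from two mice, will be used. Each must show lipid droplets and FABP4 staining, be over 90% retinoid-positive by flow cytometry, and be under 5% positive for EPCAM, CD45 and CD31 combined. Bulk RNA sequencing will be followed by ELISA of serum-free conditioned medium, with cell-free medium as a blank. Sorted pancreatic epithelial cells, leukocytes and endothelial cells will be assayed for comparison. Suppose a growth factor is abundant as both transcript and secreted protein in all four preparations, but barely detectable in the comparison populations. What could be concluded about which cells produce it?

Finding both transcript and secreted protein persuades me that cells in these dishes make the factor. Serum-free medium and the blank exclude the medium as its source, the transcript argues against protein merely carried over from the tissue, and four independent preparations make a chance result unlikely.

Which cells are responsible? Epithelial cells, leukocytes and endothelial cells are unlikely sources, being scarce in the cultures and nearly negative when sorted. On the stated criteria alone, I would take the rest for stellate cells. Limited experimental evidence on these gradient isolates suggests, however, that the criteria can mislead. Mesothelium from the pancreatic surface can co-purify and form roughly a third of a preparation that shows droplets, FABP4 and over 90% retinoid positivity. How often it reaches that level is poorly known. Many of these cells seem to register as retinoid-positive, so sorting on retinoid would not reliably remove them, and neither would my three exclusion markers.

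Since I start with whole pancreas and have no mesothelial comparator, either population could supply the entire signal in every replicate. I could conclude only that something in the five-day cultures makes the factor.

I would first look in my sequencing data for the mesothelial genes Msln and Upk1b beside the fibroblast genes Dpt and Ly6a. I would then separate SCA1-positive, retinoid-positive cells from GPM6A-positive mesothelium, gating out leukocytes and endothelium, and repeat the transcript and protein measurements on both fractions before naming a producer.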